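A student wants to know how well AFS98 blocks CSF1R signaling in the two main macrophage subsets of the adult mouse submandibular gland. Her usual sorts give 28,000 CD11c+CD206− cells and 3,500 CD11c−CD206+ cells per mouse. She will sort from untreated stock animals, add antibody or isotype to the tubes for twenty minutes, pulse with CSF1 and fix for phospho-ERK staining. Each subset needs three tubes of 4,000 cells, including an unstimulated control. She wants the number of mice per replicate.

Most people would divide the cells required by the usual yield per mouse, and that is correct here. The reason follows from how cells reach a collection tube.

A sorted yield is the number of cells normally in the tissue, multiplied by the fraction remaining after any treatment, multiplied by the fraction recovered through digestion and sorting. Her usual yields already include the first and last terms.

The middle term matters when mice receive CSF1R antibody for days before harvest. CD11c+ cells then fall markedly, while CD206+ results are mixed between labs, so anyone dosing animals should count both subsets in a pilot. Her cells first meet the antibody after they have been sorted. The middle term is therefore one for both subsets, and the calculation proceeds normally.

1. Add up the requirement. Three tubes of 4,000 cells make 12,000 cells of each subset.

2. Allow for ordinary variation and handling losses. A safety factor of 1.5 raises the target to 18,000.

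3. Divide by each yield and round up. For CD11c+ cells, 18,000 ÷ 28,000 rounds up to one mouse. For CD206+ cells, 18,000 ÷ 3,500 rounds up to six.

4. Take the larger number, because both populations come from the same digest. Six mice should supply about 168,000 CD11c+ cells and 21,000 CD206+ cells.

5. Divide each sorted population among its three conditions, so that antibody and controls are compared within one pool. Use a fresh pool for each biological replicate.

She should book six mice per replicate, matched in age to those behind her usual yields, and keep her digestion and gates the same. She needs no extra animals to cover depletion.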